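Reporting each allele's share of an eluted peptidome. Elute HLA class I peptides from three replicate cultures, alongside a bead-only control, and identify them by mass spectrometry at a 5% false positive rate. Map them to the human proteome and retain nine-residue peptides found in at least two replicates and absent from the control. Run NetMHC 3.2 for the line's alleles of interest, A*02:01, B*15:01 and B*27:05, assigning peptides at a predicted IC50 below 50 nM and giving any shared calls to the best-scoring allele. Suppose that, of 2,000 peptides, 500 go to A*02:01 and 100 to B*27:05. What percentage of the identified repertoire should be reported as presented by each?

Direct division gives 25% for A*02:01 and 5% for B*27:05. Those figures represent shares of presentation only if the affinity filter recovers nearly all of each allele's ligands, and their ratio holds only if it recovers both sets equally well.

Neither condition is likely. Even the conventional 500 nM cutoff misses real ligands, and 50 nM is ten times stricter. Predicted affinity scales also differ between alleles. Many A*02:01 ligands score below 50 nM, whereas genuine B*27:05 ligands commonly receive weaker predictions despite being stably presented. As a purely illustrative calculation, recoveries of 70% and 20% would imply about 710 and 500 peptides, or 36% and 25%. A plausible difference in recovery could thus erase most of the apparent fivefold gap. Awarding shared calls to the best score cannot repair this, because rejected peptides never reach that step.

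False identifications matter much less. A 5% rate corresponds to roughly 100 peptides, probably fewer after replicate filtering, which cannot explain the 1,400 assigned to neither allele. That remainder will contain ligands of B*15:01 and the line's other class I molecules, together with missed ligands of the two alleles in question.

The percentage presented by each allele therefore cannot be obtained from these counts. The defensible statement is that 25% and 5% of the retained nonamers were assigned as predicted binders below 50 nM. Both probably understate presentation, with B*27:05 understated considerably more. To estimate the shares, the peptides should be reassigned against the full HLA type using allele-specific percentile ranks, such as an eluted-ligand rank below 2%, and checked by motif clustering. Arginine at position 2 provides a quick test, since many unassigned peptides carrying it would point to missed B*27:05 ligands. The revised shares should be reported as fractions of identified nonamers, alongside the unassigned fraction.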